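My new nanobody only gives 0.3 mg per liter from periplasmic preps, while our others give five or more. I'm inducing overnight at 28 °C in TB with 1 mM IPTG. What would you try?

I'd first try gentler induction, with 0.1 to 0.2 mM IPTG at an OD600 of about 0.8, then 18 to 20 °C overnight. Since your other nanobodies do well, this one probably folds poorly and aggregates or overloads export.

Run 50 mL cultures under both conditions alongside a good nanobody, and blot equivalent amounts of medium, periplasmic extract and remaining pellet for the tag. Signal mostly in the pellet suggests aggregation or failed export, though a second osmotic shock will tell you whether extraction was simply incomplete. If it's in the medium, purify from there or harvest after four to five hours. If the extract looks good, check your column flow-through, and dialyze out any EDTA before nickel resin. If there's little anywhere, resequence and use a fresh transformant.

Look at the sequence today, too. Phage-derived clones can carry an internal amber stop, which gives low yields in suppressor strains and needs correcting. Extra cysteines may mean a second disulfide, in which case coexpressing DsbC can help.

If yields stay low, move to cytoplasmic expression in SHuffle without the signal peptide, perhaps as a SUMO fusion, or secrete it from mammalian cells. If you only need a milligram, growing four liters may be quickest.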